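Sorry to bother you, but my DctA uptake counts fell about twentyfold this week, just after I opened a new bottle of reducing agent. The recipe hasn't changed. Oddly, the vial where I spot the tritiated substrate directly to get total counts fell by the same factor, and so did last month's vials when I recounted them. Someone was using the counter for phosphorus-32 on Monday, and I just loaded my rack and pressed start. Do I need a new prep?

No, keep your prep. The counter is almost certainly still on Monday's phosphorus-32 protocol. Last month's vials never saw the new reducing agent, and your totals vial doesn't depend on transport, so the same drop in all three points to the counting. Tritium gives much weaker light pulses than phosphorus-32, and a window set for phosphorus can miss nearly all of them.

Select the tritium protocol, with a window of roughly 0 to 18.6 keV, and recount one of last month's vials. On many counters, a flag, clip or card on the rack chooses the program, so check that as well as the screen. Look at the actual window settings too, in case someone edited your usual program. Tritium decays by only about 0.5% a month, so the vial should read close to its original value.

If it's still low, count the sealed tritium standard that came with the instrument. An unquenched standard should give around 60% efficiency after correcting for its age. If that is also low on the correct protocol, ask whoever looks after the counter to run its calibration or arrange a service, and take your vials to another counter in the meantime. If the standard reads normally, count it beside your vial in the same rack, to be sure that both really get the same settings.

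Once the counter is right, just recount this week's vials, since the experiment is very likely still good. Don't multiply the low numbers by twenty, because they are noisier and the fraction that falls in the wrong window varies with quenching. The reducing agent only deserves a look if the totals recover and uptake stays low, in which case compare the old and new bottles on the same prep.

For future runs, keep a tritium vial of known counts in the first position of your rack, and you'll spot a wrong setting on the first line of the printout.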